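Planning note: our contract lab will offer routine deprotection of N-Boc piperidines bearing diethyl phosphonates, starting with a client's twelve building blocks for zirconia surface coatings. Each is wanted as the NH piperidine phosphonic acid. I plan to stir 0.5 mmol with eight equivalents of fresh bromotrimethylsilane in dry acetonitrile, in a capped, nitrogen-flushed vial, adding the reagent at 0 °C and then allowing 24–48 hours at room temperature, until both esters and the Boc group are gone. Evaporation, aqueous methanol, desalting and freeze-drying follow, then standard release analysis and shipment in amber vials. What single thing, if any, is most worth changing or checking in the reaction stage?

Each substrate consumes two equivalents of bromotrimethylsilane at phosphorus and roughly one at the Boc group, so eight is ample. Fresh reagent and dry solvent limit hydrolysis, and the stated endpoint covers incomplete cleavage. Carbon dioxide amounts to about 12 mL, possibly with as much isobutene, which is manageable in a suitably rated vial with generous headroom. Any tert-butyl cation captured by acetonitrile gives N-tert-butylacetamide, a neutral compound readily separated from an amino phosphonic acid.

The less obvious issue is where the ethyl groups go. Ester cleavage releases 1 mmol of bromoethane, which the cap retains for up to two days in a good solvent for nucleophilic substitution, while the piperidine nitrogen loses its protection. A reaction could therefore meet its endpoint perfectly and still contain N-ethylpiperidine phosphonic acid.

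Nitrogen held as a silyl carbamate or hydrobromide would resist alkylation. However, excess bromotrimethylsilane is not itself a supply of protons. Boc cleavage can give tert-butyl bromide without releasing acid, and fresh reagent under dry conditions minimizes adventitious HBr. Complete protection of nitrogen throughout the hold therefore cannot be assumed. The extent of ethylation cannot be predicted from these facts and may vary among the twelve substrates, but even a few percent would matter. The impurity has nearly the same charge and polarity as the product, would survive desalting, and would also bind zirconia. Release analysis should reveal it, at 28 mass units above the product, but only after the client's material had been spent.

Bromoethane boils at about 38 °C, so it is easily removed, and ester cleavage commonly takes only hours to overnight. Any remaining Boc can be removed afterward with aqueous acid, which keeps the amine protonated.

N-ethylation during the long sealed hold is thus the risk worth addressing, by changing the endpoint. Follow ester cleavage by phosphorus NMR and evaporate as soon as it is complete, without waiting for Boc loss.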